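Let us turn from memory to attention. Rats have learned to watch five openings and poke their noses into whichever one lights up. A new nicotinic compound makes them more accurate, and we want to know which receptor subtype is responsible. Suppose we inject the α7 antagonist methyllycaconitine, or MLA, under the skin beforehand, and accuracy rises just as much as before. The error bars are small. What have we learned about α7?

We have learned very little, because MLA enters the brain poorly. In mice, a hefty dose may leave five receptors in six available, plenty for an agonist that needs only a few. Small error bars cannot repair that. Pick your blocker by how much brain receptor it occupies. NS-6740, for instance, can fill nearly all of it in mice. Findings vary among labs, and these are rats, so check. Dose separate animals, measure the percentage drop in specific α7 radioligand binding in forebrain, and repeat the task once that drop is almost complete.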